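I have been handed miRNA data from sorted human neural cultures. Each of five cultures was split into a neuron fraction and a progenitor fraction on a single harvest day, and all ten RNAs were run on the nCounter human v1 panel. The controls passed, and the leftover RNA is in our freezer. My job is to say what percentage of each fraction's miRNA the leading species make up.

Before dividing by column totals, I should ask what neurons ought to contain. I expect miR-124, which v1 can miss even when it dominates, and confirming my top hits would never expose that. I'll measure it by qPCR in the same RNAs, alongside at least two anchor miRNAs that both platforms measure well. If it is abundant but uncounted, each anchor gives an estimate: anchor counts × 2^(anchor Cq − miR-124 Cq). I'll average these per sample, replace the failed reading and recompute every percentage, marking the inserted value as approximate and qPCR-derived.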